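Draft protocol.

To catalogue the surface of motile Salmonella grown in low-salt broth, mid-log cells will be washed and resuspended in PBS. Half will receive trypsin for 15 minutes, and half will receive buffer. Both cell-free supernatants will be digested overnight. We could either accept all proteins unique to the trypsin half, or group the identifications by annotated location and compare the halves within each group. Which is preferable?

Comments. The first option appeals because it needs no prior knowledge, but it relies on the two halves having a common background. An intervention can disturb that background by changing what leaves the cells or what is retrieved afterwards. The resulting difference then has more than one meaning.

Here, trypsin is expected to bring soluble exported FlgM into view along with flagellin, while the buffer half yields little or none. Extra export, liberation of cell-associated protein and better recovery of peptides are all possible, and none is established. The first option would catalogue FlgM as a surface component.

Take the second, since detection with trypsin alone does not locate a protein on the surface.

1. Start with 2 µg/mL trypsin for 15 minutes at 37°C.
2. Remove the cells, and digest both supernatants with fresh trypsin for about 20 hours.
3. Group hits as surface-anchored, secreted or cytoplasmic before comparing halves.
4. Gauge lysis in each half from ribosomal proteins and elongation factor Tu.
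5. Enter trypsin-only secreted proteins separately, as showing protease-dependent recovery.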